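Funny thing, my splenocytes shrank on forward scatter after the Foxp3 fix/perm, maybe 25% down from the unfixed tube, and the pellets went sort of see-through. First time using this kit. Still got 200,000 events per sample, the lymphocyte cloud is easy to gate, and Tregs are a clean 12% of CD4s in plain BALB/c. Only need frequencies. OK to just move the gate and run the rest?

Yes, move the gate and run the rest. Foxp3 fix/perm buffers normally reduce forward scatter and turn pellets translucent, because permeabilised cells scatter less light. A clean 12% of CD4s is also right where I'd expect BALB/c splenic Tregs to be, and 200,000 events is plenty for that frequency.

Set the scatter gate on a fixed sample and keep the same settings across the batch. The see-through pellets are easy to lose during washes, so note where they should sit and leave a little liquid behind when you aspirate.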